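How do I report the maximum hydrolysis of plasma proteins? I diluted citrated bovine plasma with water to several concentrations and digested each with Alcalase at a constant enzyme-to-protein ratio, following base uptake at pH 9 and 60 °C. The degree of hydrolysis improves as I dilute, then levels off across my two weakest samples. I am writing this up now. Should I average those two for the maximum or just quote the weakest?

Either number could understate what the proteins can reach by about a third. Citrated plasma carries small solutes that suppress measured hydrolysis. Because you reduce the enzyme as you dilute, their amount per unit of enzyme never changes, which may be why two weak samples can agree while both are low.

Keep some plasma untreated and dialyse the rest in the cold against distilled water, using a membrane near 14 kDa. Replace the water until its conductivity stays close to that of fresh water, about 1 µS/cm. Then assay protein again, since dialysis changes its concentration, and base all dilutions and enzyme doses on that result.

Digest both preparations at your lowest and highest loadings at least. The percentage hydrolysis is 100 × V × N / (m × 0.992 × 8.3), for V mL of base of normality N and m grams of protein.

Expect higher, flatter values after dialysis, and report both preparations. A slope that vanishes should not be attributed to protein concentration. The evidence behind this is narrow, so confirm your gap with a free amino group assay.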